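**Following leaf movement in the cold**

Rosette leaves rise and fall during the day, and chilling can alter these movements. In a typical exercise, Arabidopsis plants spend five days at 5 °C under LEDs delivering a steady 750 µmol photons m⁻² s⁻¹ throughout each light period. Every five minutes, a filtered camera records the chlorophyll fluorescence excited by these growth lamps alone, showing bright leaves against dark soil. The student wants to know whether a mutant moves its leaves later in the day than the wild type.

The imaging interval needs special care when chilled plants receive saturating pulses for days, as they do in measurements of ΦPSII or NPQ. Pulsing more often than hourly may inhibit them, and long daytime dark periods may add stress. Here the camera simply collects light that the leaves are already emitting under steady lamps. The plants experience the same conditions whether or not a picture is taken, so the interval can be chosen from the speed of movement. Five minutes is ample for changes that unfold over hours.

1. Fix the camera position, focus and exposure, and photograph a scale at rosette height. Randomise the genotypes across the tray.
2. Record a warm day before cooling, so that each plant has its own baseline. Water at the same time daily without shifting the pots.
3. Separate leaves from soil with an intensity threshold. Inspect outlines from each day, because fluorescence brightness changes during chilling.
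4. Track the tips of two or three leaves of matching age on each plant. Calculate the projected distance from the rosette centre as r = √[(x − x₀)² + (y − y₀)²]. This distance shortens as a leaf rises above the horizontal.
5. Subtract the slow trend due to growth, and smooth lightly to reduce tracking noise. For each day, record the time after dawn at which the distance is smallest. Flag minima at the edges of the light period, since the true turning point may fall at night.
6. Average the leaves within each plant, and compare timing between genotypes with a model that allows for repeated days on the same plant.

Keep the full five-minute series, since closely spaced frames help to locate the turning points. The number of independent replicates remains the number of plants.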